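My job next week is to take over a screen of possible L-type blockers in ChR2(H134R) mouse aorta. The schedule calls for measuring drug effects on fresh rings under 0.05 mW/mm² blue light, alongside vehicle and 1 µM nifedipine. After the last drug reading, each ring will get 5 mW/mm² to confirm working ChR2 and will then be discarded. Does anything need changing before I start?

The 5 mW/mm² makes me pause. If I measured inhibition at that brightness, the rings would contract despite L-type block and I could miss real hits. Minutes of such light also alkalinize isolated aortic cells.

But my drug readings will already be finished, all taken in light dim enough for nifedipine to abolish contraction. The final exposure only asks whether ChR2 works. Neither its calcium route nor a pH shift can alter earlier measurements, and I won't reuse the rings. I'll keep the schedule as written, including the bright check.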